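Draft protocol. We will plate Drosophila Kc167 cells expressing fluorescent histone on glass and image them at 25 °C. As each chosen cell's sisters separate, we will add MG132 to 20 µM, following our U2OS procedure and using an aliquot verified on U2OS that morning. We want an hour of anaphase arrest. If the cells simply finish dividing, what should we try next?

Comments. Most people would blame spoiled drug, but the morning's verification covers that.

Look instead at the schedule, which comes from a system that responds quickly. Under such a schedule, a slower system gives the same result as one that cannot respond at all. Biochemists meet this with a TANGO2-family protein that can take hours to show heme binding, possibly because it prefers reduced heme, so an early scan suggests that it binds nothing.

Your deadline is the disappearance of cyclin B. If inhibition arrives after that, cells will exit, and you may wrongly call the line insensitive. In Drosophila S2 cells, addition at onset is roughly 30–60 minutes too late, probably because uptake is slow. For Kc167 this is only a suspicion, so measure the lead time needed.

1. Mark many metaphase cells in drug-free medium and take one baseline round.
2. Add MG132 to 20 µM without waiting for anaphase, note the time, and leave it in.
3. Revisit every position about every five minutes for at least two hours.
4. Plot each outcome against the interval from addition to onset.
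5. Look for a window between normal exit and failure to enter anaphase, and keep cells from that window in later sessions.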